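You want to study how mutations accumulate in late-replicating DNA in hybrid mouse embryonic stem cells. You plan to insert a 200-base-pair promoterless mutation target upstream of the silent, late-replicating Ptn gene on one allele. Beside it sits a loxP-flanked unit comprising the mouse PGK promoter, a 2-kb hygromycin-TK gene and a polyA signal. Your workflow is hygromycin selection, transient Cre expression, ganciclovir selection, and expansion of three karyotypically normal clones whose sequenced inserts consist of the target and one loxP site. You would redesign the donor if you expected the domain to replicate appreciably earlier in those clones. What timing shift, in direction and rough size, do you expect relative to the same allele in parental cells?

Your final clones will carry only about 234 added base pairs, but they will have passed through a stage with an active gene at that position. Hygromycin selection demands PGK-driven expression, and a strong transcription unit can advance replication of a late domain. The intermediate cells could therefore replicate Ptn earlier. What matters for your experiment is whether that change would outlast its cause.

Cre removes the promoter, the transcribed gene and the polyA signal together. Ganciclovir resistance alone would not prove this, since silencing TK also permits survival, but your sequencing establishes excision. Persistence would then require a self-maintaining chromatin state. Replication timing is re-established in each early G1, and transcription-associated marks turn over and are diluted during the twenty or so divisions needed to expand a clone. With the native sequence still present, I see no good reason for an early state to sustain itself.

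The remaining DNA is an unlikely driver. A single loxP site has no promoter activity, and a short promoterless target is unlikely to supply the enhancer-like activity needed to advance a domain spanning hundreds of kilobases. Nor does your design remove anything that might keep the region late.

The comparison itself is also sound. Using the same parental allele avoids mistaking a strain difference for an insertion effect, or averaging a shift away against the untouched homologue. Normal karyotypes argue against gross chromosomal changes. Neural differentiation could activate Ptn and advance its timing, but nothing in this workflow should induce it under ordinary stem cell culture.

Expect essentially no shift, with the edited allele remaining late and within ordinary clonal variation, roughly half an hour either way. I am fairly confident, because any advance caused by the cassette should reverse after excision. Keep the donor as designed.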